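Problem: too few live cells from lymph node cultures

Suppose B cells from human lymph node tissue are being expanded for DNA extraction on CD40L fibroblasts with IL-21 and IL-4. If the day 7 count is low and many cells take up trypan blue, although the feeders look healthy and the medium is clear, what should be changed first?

Removing IL-4 is the first thing to try. In human blood B cells on CD40L feeders with IL-21, it lowers viability and yield, more so on a high-CD40L clone than on a low one. Even 1 ng/mL reduces survival, so its reputation from mouse cultures is a poor guide. Whether lymph node cells respond alike is unsettled, so treat it as a possible cost here. Omitting it sacrifices IgE, which a DNA preparation does not need. Set up the next plate with 10 ng/mL IL-21 alone, on feeders that do not secrete IL-4.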